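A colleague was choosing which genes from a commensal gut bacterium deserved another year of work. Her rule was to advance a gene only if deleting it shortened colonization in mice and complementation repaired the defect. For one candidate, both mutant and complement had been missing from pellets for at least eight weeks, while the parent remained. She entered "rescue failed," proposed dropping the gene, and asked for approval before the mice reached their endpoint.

The entry "rescue failed" rests entirely on negative pellets. These show that detectable shedding ended, but the complement could still match the parent inside the gut. The mutant might also survive in only some regions. Either finding could change the shortlist.

Approval should wait for necropsy of all groups. She should take a final pellet from each mouse and separately collect proximal small intestinal, ileal, cecal and colonic contents. After weighing, homogenizing and selective plating of dilutions, she can calculate CFU/g as colonies times dilution factor times suspension volume, divided by both plated volume and mass. Colonies from fecal-negative mice need their identity confirmed, and plasmid-dependent selection needs a chromosomal check for plasmid loss.

She should then apply her rule to loads and carrier fractions in each segment, scoring shedding separately. A regional defect that the complement repairs would justify keeping the gene. Hidden carriage is not well mapped across organisms, so only her own plates can decide. Without them, the entry should read "intestinal rescue undetermined."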